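An attachment that survives one step of a preparation may fail at the next. Enzymes held on mineral particles by a binding peptide withstand ordinary washing, yet after light crosslinking a releasing solution still strips many away. Assay only the particles, and you might think the enzyme had died.

Or take antimicrobial peptides lying on a culture plate. Pouring molten agar over them probably drags them along, so that bacteria are inhibited far from the source. Both readings mislead because we assume the material stayed put.

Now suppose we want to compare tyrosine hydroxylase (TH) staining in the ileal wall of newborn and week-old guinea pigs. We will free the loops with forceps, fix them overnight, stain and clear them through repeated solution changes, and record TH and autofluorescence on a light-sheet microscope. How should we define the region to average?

What might not stay put? In newborn mice, the outer muscle can leave the submucosa as enzyme leaves a particle, and the myenteric plexus goes too. We should suspect this in guinea pigs, where it would probably read as weaker innervation. But expect no telltale streak, since peeled gut can look intact and its micrographs almost normal.

We therefore begin with a 3D surface model of each segment, turning it to find ledges where muscle stops. We confirm those in slices, and accept only wall containing complete myenteric and submucosal plexuses, leaving out mucosa and lumen. Anatomy adds one further job. Axon bundles from the mesentery are bright enough to inflate an average, so we display TH, identify them by their path, and trim them off.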